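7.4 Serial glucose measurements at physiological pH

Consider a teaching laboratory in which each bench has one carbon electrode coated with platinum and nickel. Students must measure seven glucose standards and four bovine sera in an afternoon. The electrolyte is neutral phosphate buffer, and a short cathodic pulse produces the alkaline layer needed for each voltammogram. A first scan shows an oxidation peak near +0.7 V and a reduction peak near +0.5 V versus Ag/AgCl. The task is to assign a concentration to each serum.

An electrode used this often needs cleaning between scans, or its later readings will be too low. The treatment must suit the metal that reacts with the analyte. Although platinum suggests an oxidative treatment, its main role here is to produce hydroxide. Glucose reacts with NiOOH, giving gluconolactone and then gluconate. This anion probably adheres to oxidized nickel, which would explain why a mildly negative hold helps while one at 0 to +0.2 V does harm. The strong cathodic pulse is no substitute, possibly because it transforms the adsorbed product. The mild hold therefore belongs before the next pulse.

Each measurement has four stages, all in still solution. First, the electrode spends 20 s at −0.9 V. Second, it is swept without delay from 0 to +0.8 V and back, with 50 mV/s a reasonable initial rate. Third, it is held at −0.2 V for 60 s in that same liquid. Finally, the liquid is replaced.

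Begin the session with five such cycles in fresh buffer. These reduce the background, bring out the nickel peaks and lessen the response to ascorbate and urate.

For each standard, divide the anodic current near +0.7 V by the cathodic current near +0.5 V and plot the absolute value against concentration. The anodic current alone may saturate below 1 mM, whereas the cathodic peak continues to diminish as glucose uses up NiOOH. The ratio thus reaches several millimolar, although its detection limit is several times higher. Establish the range for each electrode. Mix one volume of serum with four of buffer and correct for this dilution, because undiluted serum reads far too low.

The cleaning conditions have a narrow evidence base. Before class, the instructor should cycle the highest standard on separate electrodes, omitting the hold on one and varying it around −0.2 V on the others. Select for minimum drift, examining individual currents as well as ratios, then verify blank baselines and spike recovery. Electrodes on which platinum or gold itself oxidizes glucose normally take brief anodic cleaning instead.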